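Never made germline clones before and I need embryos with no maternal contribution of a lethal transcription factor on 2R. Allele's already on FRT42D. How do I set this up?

Use the FLP/ovoD method, but check the FRT: the standard 2R ovoD1 stock carries FRTG13 (42B), which won't work with FRT42D. Request an FRT42D ovoD chromosome or recombine your allele onto FRTG13.

- Cross FRT mutant/CyO virgins to hsFLP/Y; FRT ovoD1/CyO males, flipping daily.
- Heat-shock second to third instar larvae at 37°C for one to two hours on two consecutive days.
- Cage 50 or more non-Curly virgin daughters with mutant/CyO ftz-lacZ males. Only germ cells that lose ovoD make eggs.
- Stain for lacZ. Positives have a paternal wild-type copy. Trust negatives as maternal and zygotic mutants only if about half stain, since maternal loss may silence the reporter.

Unshocked vials should yield one-third non-Curly adults. The common 2R ovoD chromosome is lethal over grainyhead alleles, probably because it disrupts that gene. If that's your gene, or non-Curly adults are missing, use FRT42D ubi-GFP instead and hand-pick GFP-negative embryos before fixing.

Include unshocked ovoD females, which shouldn't lay, and wild-type FRT clones. If only the wild-type clones lay, suspect an oogenesis requirement or a second mutation, and try another allele.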